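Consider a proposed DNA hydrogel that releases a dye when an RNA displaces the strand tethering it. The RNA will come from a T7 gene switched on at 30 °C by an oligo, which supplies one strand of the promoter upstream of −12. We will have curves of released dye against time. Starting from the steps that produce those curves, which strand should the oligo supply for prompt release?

Dye release follows RNA accumulation, which follows transcription from the completed promoter. Completion leaves a nick in whichever strand the oligo supplies. A non-template nick gives slower transcription, so keeping the template whole, however natural, postpones release. In solution, the half-times obey t½(non-template nick) ≈ 2 × t½(template nick).

A gel adds diffusion, so measure your own ratio from time courses of both layouts with the same transcript. Final dye levels can conceal the difference. For prompt release, keep the non-template strand continuous and supply the template piece.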